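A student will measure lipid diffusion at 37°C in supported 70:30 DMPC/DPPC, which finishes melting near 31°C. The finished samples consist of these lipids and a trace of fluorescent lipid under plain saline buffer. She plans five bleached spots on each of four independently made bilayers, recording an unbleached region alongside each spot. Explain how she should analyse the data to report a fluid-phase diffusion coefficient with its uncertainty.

Fading during acquisition is no obstacle, since each curve can be normalised to its unbleached region. The larger question is whether a phase assignment holds so near a transition, where anything bound to a material may shift its state. Coupling neutravidin to anchor lipids in this mixture apparently induces gel nanodomains despite full recovery. A coated surface would therefore need atomic force microscopy before and after coupling, and a fully fluid diffusion reference.

That effect requires attached protein, however, and her samples contain none. The bare mixture is what she is measuring, so the ordinary phase assignment stands.

She should calculate D = 0.224w²/t for each brief, uniform circular bleach, from its radius w and recovery half-time t. She should then average the five spots within each bilayer, and report the mean and standard deviation of those four averages as the value for the protein-free fluid bilayer.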